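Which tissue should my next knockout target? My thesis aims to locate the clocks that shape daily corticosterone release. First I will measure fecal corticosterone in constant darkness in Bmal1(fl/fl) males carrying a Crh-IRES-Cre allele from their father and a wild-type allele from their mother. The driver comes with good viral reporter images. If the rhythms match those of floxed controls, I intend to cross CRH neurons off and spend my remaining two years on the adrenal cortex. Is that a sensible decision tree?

That result alone would not let you cross them off. Your males have one Cre copy, which leaves BMAL1 in paraventricular (PVN) CRH neurons and, on limited evidence, leaves corticosterone rhythms normal. Two copies remove the protein, cut the amplitude by about half and scatter the peaks. One copy does activate viral reporters, so your images don't prove deletion. This is established in C57BL/6JN males, and results differ between labs, so check your own animals.

**Start with the protein.** Genotype for both the knock-in and wild-type Crh alleles, and collect floxed males with zero, one and two copies. Put colchicine into the lateral ventricles (1 µl per side at 1 µg/µl) 24 hours before perfusion to make CRH cell bodies visible. BMAL1 cycles, so perfuse them all at one circadian time, such as subjective midday. Co-stain CRH and BMAL1 and compare how many CRH neurons are still positive. Neighboring cells and the suprachiasmatic nucleus should keep their signal.

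**Let the stain choose the mice.** Stay heterozygous if one copy deletes well. If it takes two, use Crh(Cre/Cre); Bmal1(fl/fl) males and raise Crh(Cre/Cre) controls without floxed Bmal1. Such controls seem to have normal hormone rhythms and locomotion, but very little supports that, so breed enough to see for yourself. Change the deletion strategy if they are abnormal or neither dose works.

**Then measure.** Allow at least a week of cage habituation in a light cycle, then 24 hours of darkness, and collect feces every four hours for three days. Extract daily amplitude and peak time mouse by mouse, because scattered peaks average into a flat line. Combine control genotypes only if they all retain BMAL1 and cycle similarly.

A defect would not pinpoint the PVN, since other CRH cells lose BMAL1 too and the homozygous knock-in might contribute. Still, keep CRH neurons on your list unless rhythms stay normal in mice whose deletion you have confirmed.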